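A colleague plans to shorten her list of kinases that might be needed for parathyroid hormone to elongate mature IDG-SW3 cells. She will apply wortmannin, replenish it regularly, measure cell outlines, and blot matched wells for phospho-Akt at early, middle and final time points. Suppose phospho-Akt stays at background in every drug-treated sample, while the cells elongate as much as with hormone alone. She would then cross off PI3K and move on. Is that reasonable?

Yes, her reading would be sound. Relying on one inhibitor causes trouble in two circumstances. When a drug blocks a response, it may have done so through some other protein. When a drug fails to block and nobody has measured the kinase's activity, it may have been too weak or have worn off. That is why a claim that a kinase is required calls for two unrelated compounds, particularly in these cells, where LY294002 stops elongation and wortmannin does not.

Neither circumstance fits the result she describes. There would be no block to explain, and her time course would show PI3K signaling shut down from beginning to end. Cells that elongate fully while the pathway is off do not need it for that response under those conditions. Adding LY294002 would not change the decision, since a block by that drug alone would point toward one of its other targets.

The plan can go ahead with wortmannin alone. Given that result, she should cross off PI3K and turn to her next candidate.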